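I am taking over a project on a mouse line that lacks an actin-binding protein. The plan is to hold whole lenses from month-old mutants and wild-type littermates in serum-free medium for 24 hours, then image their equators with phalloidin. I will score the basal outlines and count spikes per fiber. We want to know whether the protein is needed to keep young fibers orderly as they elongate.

If I rushed this, I might find ragged fibers in both genotypes and wrongly report that the protein makes no difference. Wild-type equatorial fibers lose their hexagons and put out extra protrusions after a serum-free day, which could bury a mutant defect.

So both genotypes get 1 ng/mL FGF2 in M199 with 0.1% BSA. That supports elongation and leaves the youngest wild-type fibers close to normal. I am not tempted by the explant concentration of around 100 ng/mL. By 5–25 ng/mL the tips are already more tightly packed and protrusions are suppressed further.

I also need lenses of each genotype fixed on dissection and stained with the rest. I will compare fibers anchored at the fulcrum separately from those newly detached. The second group normally has lamellipodia, and my low dose suppresses those too, so their absence alone won't count as a phenotype.

If cultured wild types still show spikes among the hexagons, I will try a new FGF2 aliquot first. If their anchored fibers resemble the fresh ones, I will score the mutants against them.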